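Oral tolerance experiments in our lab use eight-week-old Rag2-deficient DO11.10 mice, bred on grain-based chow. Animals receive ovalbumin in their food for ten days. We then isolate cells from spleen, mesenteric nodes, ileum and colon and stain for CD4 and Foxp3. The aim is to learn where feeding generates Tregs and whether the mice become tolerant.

Most newcomers check one untreated spleen and assume zero everywhere. Yet untreated intestines can exceed wild-type Foxp3+ percentages while the spleen has very few Tregs and the thymus none. Findings differ among facilities, so check each colony.

1. Harvest every study tissue from unexposed mice, because this baseline matters most.
2. Compare chow with purified casein diet from before weaning, and match the base diet between fed and control groups. Purified food removes only part of the background.
3. Record absolute numbers, since sparse T cells can give impressive percentages.
4. Stain the thymus to assess origin. Background cells can look thymic by Helios, Neuropilin-1 and DNA demethylation, and CD101 is merely suggestive.
5. Verify surprising gut cells before discarding data. They should bear the transgenic receptor, be absent from thymus and diminish on purified food.
6. Deplete existing Tregs through a Foxp3-driven diphtheria toxin receptor and confirm their loss, or transfer naive Foxp3-negative cells into congenic hosts. Expansion otherwise passes for conversion.
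7. Challenge with ovalbumin, because background Tregs need not protect.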